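A few nanolitres of manganese solution, injected into mouse cortex, can brighten distant brainstem targets on MRI within hours. By the next day they have faded, probably because supply dwindles while clearance continues. In general, a schedule built on the expectation of slow change can miss a fast rise and fall.

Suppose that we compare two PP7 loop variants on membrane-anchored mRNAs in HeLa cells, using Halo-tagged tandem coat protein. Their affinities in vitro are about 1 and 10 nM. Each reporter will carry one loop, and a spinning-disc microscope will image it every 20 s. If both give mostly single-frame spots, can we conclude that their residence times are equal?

The frames correspond to the scans, and a binding visit to the passing tracer. If both variants release their protein well within 20 s, a real difference will be erased. Visits start at random, however, so the remedy is continuous fast imaging rather than an earlier scan.

Equality would therefore be unproven. In U2OS cells, the wild-type loop holds this protein for only about 3.6 s and is repeatedly reoccupied. The same should be suspected in HeLa cells and tested. Label with 1 nM ligand, start at 0.3 s per frame, and shorten the interval to a tenth of the briefer dwell. Vary laser power to exclude bleaching, then compare the fitted on-times.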